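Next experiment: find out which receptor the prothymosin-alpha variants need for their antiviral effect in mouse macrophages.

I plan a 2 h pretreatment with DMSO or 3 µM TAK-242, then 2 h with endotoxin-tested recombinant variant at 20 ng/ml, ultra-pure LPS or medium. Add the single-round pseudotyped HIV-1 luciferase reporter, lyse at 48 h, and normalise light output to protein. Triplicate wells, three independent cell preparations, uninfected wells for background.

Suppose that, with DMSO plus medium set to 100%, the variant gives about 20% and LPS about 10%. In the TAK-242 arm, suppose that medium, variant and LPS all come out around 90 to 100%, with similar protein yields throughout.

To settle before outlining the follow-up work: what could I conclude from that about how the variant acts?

From the macrophage's side, the first event is TAK-242 entering and binding covalently to the intracellular domain of TLR4, blocking adaptor recruitment. The variant or LPS arrives two hours later. Control cells then have two hours to begin an antiviral programme, which continues developing while the reporter enters and reverse transcribes. The light at 48 hours records the outcome of that early encounter.

One concern is that the drug might alter viability or reporter expression independently, or wear off. Mimicking rescue would require about a fivefold boost in the variant wells, yet drug with medium stays near 100% and protein yields are similar. The rescue of LPS wells shows that the block lasted long enough.

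Another is that the cell cannot distinguish the variant from accompanying endotoxin by this test. At 20 ng/ml, however, a preparation testing at 0.1 EU/µg would deliver only about 0.2 pg/ml LPS. Suppressing infection by 80% would probably take around a hundred times that or more, so contamination is an unlikely explanation for protein that has passed a reasonably sensitive test.

The supported conclusion is that essentially all of the variant's antiviral effect at this dose requires TLR4 signalling in these macrophages. It acts through a host response, since direct inactivation of the particles or luciferase should persist with TAK-242. The result does not establish direct binding to TLR4, exclude a co-receptor or identify the blocked viral step. Follow-up can reasonably proceed to TLR4-deficient cells, TRIF versus MyD88 dependence, and type I interferon receptor blockade.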